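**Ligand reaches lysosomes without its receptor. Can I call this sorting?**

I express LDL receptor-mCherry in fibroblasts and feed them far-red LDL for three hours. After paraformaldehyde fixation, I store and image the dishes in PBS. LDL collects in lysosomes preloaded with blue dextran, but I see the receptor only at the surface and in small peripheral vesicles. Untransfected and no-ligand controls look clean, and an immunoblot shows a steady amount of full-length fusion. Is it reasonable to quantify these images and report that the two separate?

Yes, go ahead with the images you have. A missing lysosomal signal is suspect when the tag is acid-sensitive, as EGFP is. That tag can stay hidden even in fixed cells kept in neutral buffer, possibly through leftover acidity, and needs checking by permeabilization at neutral pH. Your receptor carries mCherry, however, which remains fluorescent at lysosomal pH. An extra detergent-treated series should add little.

Outline lysosomes using the dextran channel, subtract local background, and measure receptor and LDL within those outlines. Keep acquisition settings and thresholds the same throughout. Use your untransfected cells to establish the autofluorescence level, and your no-ligand cells to see whether LDL changes the receptor's distribution. Summarize the values per cell and then per independent experiment.

If the numbers match what you see, report that LDL accumulated in lysosomes while receptor-mCherry was not detected there in fixed, unpermeabilized cells. That supports separation and fits this receptor's known recycling. The steady blot is compatible with this reading, though it would not exclude some lysosomal delivery by itself.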